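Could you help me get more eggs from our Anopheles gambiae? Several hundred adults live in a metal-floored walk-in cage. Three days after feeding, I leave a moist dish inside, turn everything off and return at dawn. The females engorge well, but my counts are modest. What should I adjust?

Most people would offer another blood meal, but your females may already be producing plenty. In large, unlit cages they often lay on reflective flooring, which probably looks like water. Put the dish near their resting shelter before dusk and train a dim lamp on it for the entire night, powered independently of the room timer. Use just enough light to make the dish stand out. The evidence is informal, so compare floor and dish eggs on nights with and without the lamp before changing the feeding.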